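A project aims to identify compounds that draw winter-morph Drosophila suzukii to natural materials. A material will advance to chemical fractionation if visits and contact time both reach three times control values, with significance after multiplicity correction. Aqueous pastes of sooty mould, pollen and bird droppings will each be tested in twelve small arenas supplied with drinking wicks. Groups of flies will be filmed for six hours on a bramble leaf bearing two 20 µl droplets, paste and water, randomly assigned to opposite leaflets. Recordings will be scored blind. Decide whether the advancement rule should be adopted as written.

Suppose sooty mould earns three times the visits and contact time of water. Random placement rules out a favoured leaflet, blind scoring limits observer bias, and the correction guards against a lucky winner among three materials. Thirst is an unlikely explanation because the flies have wicks. However, the paste is a dark, opaque, textured patch, while the control is a clear bead that may shrink or vanish over six hours. Flies respond to visual contrast, and they can stand on a drying paste more readily than on water. Both measures could therefore triple without any compound being involved. Pollen and droppings also leave conspicuous, persistent deposits.

Requiring both measures offers little protection, since extra visits themselves add contact time. Nor does replication help, because the same physical difference is present in every arena. The risk is months spent fractionating a material whose appeal disappears as soon as the solids are removed.

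If nothing reached the threshold, the cause might be inactive winter morphs or odour spreading through a small arena. Inactivity would be evident on the recordings, and odour mixing would still leave local and contact cues available. A weak attractant might be missed, but that is a reasonable price for a screen meant to select strong candidates. The false positive is the more serious problem, because the planned recordings could not distinguish it from a real chemical response.

The rule should not be adopted with water as its comparator. Keep the threefold thresholds and the correction, but make the control an inert paste, such as washed cellulose with insoluble, odourless pigment, matched approximately to each material in colour, consistency and water content. Advance materials that clear the thresholds against that paste, and hold back those that do not.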